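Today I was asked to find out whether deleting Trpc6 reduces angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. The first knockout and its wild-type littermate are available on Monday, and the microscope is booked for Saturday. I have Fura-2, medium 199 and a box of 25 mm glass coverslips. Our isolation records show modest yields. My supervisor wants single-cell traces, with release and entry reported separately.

My instinct is to scatter the cells so that each is easy to outline. But 10,000 cells over a 25 mm circle is only about 20 cells/mm². By Saturday, such sparse cells would probably be myofibroblast-like, with weak release and perhaps no measurable entry. I cannot detect a loss of entry if the wild type has none.

I need more than about 300 cells/mm² locally. Density is attached cells divided by πd²/4, where d is the wetted diameter, so the same cells in a 5 mm spot give about 500 cells/mm².

On Monday, I will pre-plate each heart's non-myocyte fraction in a 25 cm² flask with 10% serum, changing the medium after two hours.

On Tuesday, at 24 hours, I will trypsinize for about three minutes, wash, count and resuspend at 1,000 cells/µL. Then comes the step that matters most: 10 µL goes on the center of a dry coverslip, no wider than about 6 mm. It gets one to two hours in the humidified incubator, without drying, before I gently add 1–2 mL of medium.

On Friday, at least 24 hours ahead of imaging, I will replace serum with 0.01% bovine serum albumin.

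On Saturday, I will count nuclei per area and stain parallel coverslips for α-smooth muscle actin (α-SMA), which should be largely absent. I will avoid the patch's rim and draw small regions inside touching cells. Wild-type cells should give a brief peak to 100 nM angiotensin II in Ca²⁺-free solution, then a smaller, sustained rise in 2 mM Ca²⁺. Both genotypes must match in density and culture age, or slow growth could pass for a channel defect.

The density target has little evidence behind it, and the α-SMA link is only a correlation. If control entry is missing, I will check both and then run a density series.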